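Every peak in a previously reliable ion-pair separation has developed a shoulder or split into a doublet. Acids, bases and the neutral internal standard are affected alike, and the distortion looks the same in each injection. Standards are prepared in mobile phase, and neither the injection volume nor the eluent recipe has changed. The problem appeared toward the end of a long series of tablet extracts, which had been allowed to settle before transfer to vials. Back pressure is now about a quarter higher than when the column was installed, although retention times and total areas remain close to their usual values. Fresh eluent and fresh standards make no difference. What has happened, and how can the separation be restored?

The column's inlet frit is almost certainly partly blocked with tablet excipients. Settling leaves fine particles in suspension, and as they collect they raise the pressure and make the sample enter the bed unevenly. Because this happens before any separation, every peak is distorted alike. A void at the column head is the other possibility, although it explains the pressure rise less well.

First remove any guard cartridge or inline filter, remake the inlet connection and inject a standard. If the peaks recover, replace the part you removed.

Otherwise, check that the manufacturer permits backflushing, disconnect the detector and reverse the column. Pump 10 to 20 column volumes to waste, starting at half the normal flow. Using mobile phase preserves the ion-pair equilibrium. Restore the normal direction, equilibrate, and check pressure and system suitability.

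If splitting persists, the blockage is permanent or the bed is damaged, and replacing the column is the practical answer. Allow the new one to equilibrate until retention is steady, which can take hours with long-chain reagents.

In future, centrifuge the extracts or pass them through 0.45 µm filters (0.2 µm for packings below 3 µm), checking recovery first, and fit a 0.5 µm inline filter. Reanalyse the samples run since the last acceptable standard.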